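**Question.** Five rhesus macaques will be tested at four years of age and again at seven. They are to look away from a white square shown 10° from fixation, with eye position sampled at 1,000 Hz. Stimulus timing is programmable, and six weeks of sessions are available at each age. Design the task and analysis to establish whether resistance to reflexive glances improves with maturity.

**Model answer.** The aim is to isolate one ability from a behaviour that can fail in several ways. When different failures dominate at different moments, an overall success rate depends on which moments are sampled, and a change in it identifies none of them.

A monkey may guess before seeing the square, be drawn to it, or neglect the rule. Adults that merely waited longer or lapsed less would be credited with better resistance. Standard overlap and zero-gap trials would also understate capture, because nearly all their saccades start over 150 ms after the cue, while capture in macaque gap tasks peaks near 100 ms.

I would therefore compare curves of accuracy against cue-to-saccade time, after training to stable performance at each age. Following 1,000 ms of fixation, the spot goes out and movement is allowed, even before the cue. The square flashes for 100 ms, with gaps of 100 ms and occasionally 200 ms shuffled among zero-gap and overlap trials. I would collect several thousand trials per monkey and age, retain fast guesses, and use sliding 30 ms bins.

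Since laboratories' findings disagree, I would confirm that each curve starts near chance and check for a well-sampled dip. My primary score would be the time at which it rises to 75% correct, with bootstrapped intervals. Capture would come from the dip below 50%, and lapses solely from each age's own plateau.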